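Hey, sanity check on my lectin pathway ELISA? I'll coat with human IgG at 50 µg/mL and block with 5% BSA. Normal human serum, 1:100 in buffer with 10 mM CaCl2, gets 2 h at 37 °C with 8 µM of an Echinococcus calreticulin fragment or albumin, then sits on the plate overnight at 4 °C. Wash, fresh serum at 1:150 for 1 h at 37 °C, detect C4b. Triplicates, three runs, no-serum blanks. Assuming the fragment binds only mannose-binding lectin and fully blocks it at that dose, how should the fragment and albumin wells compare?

Let's begin with the coat. Mannose-binding lectin (MBL) can bind some IgG glycans, but densely immobilised IgG is above all an excellent surface for C1q. Our calcium supports the C1 complex as well as MBL, and we have no high salt to prevent C1q binding. BSA won't stop it either. Overnight, both sets of wells therefore load with C1, which this fragment leaves untouched.

Then we wash away free fragment and add fresh serum. Besides C4, that supplies new C1 and uninhibited MBL. An hour at 37 °C is ample for classical activation at 1:150, and our antibody cannot tell which pathway deposited the C4b. To see a clear drop, we would need MBL to supply a sizeable share of the signal, which is unlikely on ordinary IgG. The no-serum blanks won't reveal any of this.

So we should expect strong, nearly equal C4b signals in the fragment and albumin wells, even with MBL fully blocked in the first serum. To test the lectin pathway, we should coat with mannan, bind serum in calcium buffer containing 1 M NaCl, wash, and add purified C4 at physiological salt. Mannose competition would confirm MBL dependence, and we should check that the fragment still binds in high salt.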